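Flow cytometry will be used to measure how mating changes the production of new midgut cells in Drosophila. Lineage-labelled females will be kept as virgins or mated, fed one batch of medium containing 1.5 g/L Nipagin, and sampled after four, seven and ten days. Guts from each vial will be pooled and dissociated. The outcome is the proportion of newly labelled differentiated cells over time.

The usual analysis compares the two curves directly, but it assumes unstressed virgins. Their larva-free food can become slimy with microbes, accelerating renewal and masking mating's effect, and a cytometer cannot distinguish the two stimuli. We will inspect pilot vials daily. If film forms, both groups will receive 3 g/L Nipagin, equal solvent and fresh food every 24 to 48 hours. This dose is a rule of thumb, so we will monitor surfaces, survival and fecundity. Overlapping curves will be interpreted only once food is clean and virgin labelling is low.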